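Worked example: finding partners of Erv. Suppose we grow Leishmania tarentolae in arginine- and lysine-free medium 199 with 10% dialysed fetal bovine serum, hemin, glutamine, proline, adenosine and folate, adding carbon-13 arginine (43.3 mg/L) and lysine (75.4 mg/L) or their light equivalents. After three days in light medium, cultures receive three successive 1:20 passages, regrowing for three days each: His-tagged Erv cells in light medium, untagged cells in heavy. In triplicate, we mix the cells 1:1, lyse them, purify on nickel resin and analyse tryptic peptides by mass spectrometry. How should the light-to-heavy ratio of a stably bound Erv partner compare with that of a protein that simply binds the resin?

Your labelling method was established in mammalian cells, and it relies on cells taking arginine and lysine from the medium and growing enough to replace old protein. Leishmania also requires both amino acids. Residual light material could make resin binders look enriched, but three 1:20 passages with regrowth dilute the original protein 8,000-fold, or about thirteen doublings. Dialysis removes most free serum amino acids. Digestion of serum protein may contribute a little, but even 5% unlabelled peptide would only move a background ratio to roughly 1.1.

Because you mix before purification, heavy partner molecules could also exchange onto tagged Erv in the lysate. Exchange would have to be nearly complete to erase the enrichment, which is a concern for transient interactions but not for the stable partner you describe.

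You should see a light-to-heavy ratio well above one for a stable partner, as for Erv itself, because it is captured mainly from the light, tagged cells. Its heavy signal may approach the detection limit. A protein that simply binds nickel resin comes equally from both cultures and should sit near 1:1.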